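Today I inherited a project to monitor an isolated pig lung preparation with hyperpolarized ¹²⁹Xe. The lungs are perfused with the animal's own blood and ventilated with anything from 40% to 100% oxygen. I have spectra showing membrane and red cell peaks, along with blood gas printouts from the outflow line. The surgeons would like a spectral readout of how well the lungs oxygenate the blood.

I need to calibrate red cell shift against outflow oxygen pressure, my equivalent of an arterial sample. The human saturation curve could have me reading improvement as decline. In living pigs, more oxygen lowers the shift, seemingly even after saturation, by around 2 ppm over these settings. That is tentative and may not carry over to isolated lungs, so I will fit my own shift = a − b × ln(PO₂) and test it on preparations left out of the fit. I will also verify that the membrane peak holds still, which excludes reference drift.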